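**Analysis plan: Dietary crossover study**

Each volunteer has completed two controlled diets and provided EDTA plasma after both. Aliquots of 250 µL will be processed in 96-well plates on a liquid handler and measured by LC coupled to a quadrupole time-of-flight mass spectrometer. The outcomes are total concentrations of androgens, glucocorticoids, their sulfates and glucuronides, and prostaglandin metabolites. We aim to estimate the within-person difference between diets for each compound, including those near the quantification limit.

**Rationale.** Every well will receive a short proteinase K digestion ahead of precipitation. Direct precipitation can discard protein-bound analytes, a loss that no mass resolution can restore. Phosphoric acid will be omitted because it can reduce recovery. Precipitation itself remains necessary to protect the column.

**Preparation.** Both samples from a volunteer will share a plate. Plasma will be mixed with internal standards (5 minutes, 4 °C), receive 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M CaCl2, and be shaken vigorously (15 minutes, 37 °C). The handler will then add 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. Plates will be shaken and then centrifuged at 3,200 × g, each for 10 minutes at 4 °C.

We will dilute 375 µL of supernatant with 225 µL of water, reaching about 25% methanol, and apply it to conditioned 10 mg HLB wells. Washes of water and 5% acetonitrile will precede elution in acetonitrile, all at 500 µL. We exclude MTBE, which extracts the polar analytes poorly, and strong anion exchange, which can trap sulfates.

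**Validation.** Because digestion's benefit is not widely confirmed, we will first process pools with and without enzyme at three spike levels. For equal spike amounts, percent recovery will be 100 × A/(B × f). Here A and B are raw areas for spiking before and after preparation, and f is the fraction transferred, about 0.59. Internal standard ratios would cancel the losses of interest.

Since spikes may bind differently from native hormone, we will also examine endogenous yields in ordinary and pregnancy plasma. A digestion time series will test for a plateau, an enzyme blank for interference, and reference plasma for accuracy.

**Reporting.** Log concentrations will be modeled with diet, period and participant terms. No conclusions will be drawn about free hormones or parent prostaglandins, whose stability during warming is unverified.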